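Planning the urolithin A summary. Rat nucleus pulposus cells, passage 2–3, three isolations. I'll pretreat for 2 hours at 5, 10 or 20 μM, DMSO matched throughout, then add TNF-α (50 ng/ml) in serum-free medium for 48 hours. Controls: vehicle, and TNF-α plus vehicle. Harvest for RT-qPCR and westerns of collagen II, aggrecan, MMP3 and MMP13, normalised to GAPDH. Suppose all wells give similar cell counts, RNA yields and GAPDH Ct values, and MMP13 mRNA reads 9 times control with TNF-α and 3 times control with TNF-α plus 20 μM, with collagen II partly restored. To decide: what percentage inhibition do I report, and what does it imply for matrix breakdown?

From the cell's side, the experiment consists of two hours with urolithin A followed by two days of strong inflammatory signalling without serum. TNF-α activates NF-κB and MAP kinases within minutes, and over the following hours the cell increases metalloproteinase transcription and reduces matrix synthesis. Serum withdrawal adds stress, but the controls experience it too, along with the same DMSO.

The question is whether a cell also carrying 20 μM urolithin A, with no serum albumin to bind it, is still healthy at harvest. Dying or arrested cells might make less MMP13 and so appear protected. To explain a threefold fall in a normalised transcript, however, that injury would need to be substantial, and it should show as fewer cells, less RNA or a later GAPDH Ct. All three are similar across wells. Collagen II also recovers in part, which is the opposite of what a general shutdown would produce. Subtle stress remains possible, but toxicity or slowed growth is an unlikely explanation.

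The cell's transcripts are also several steps removed from its effect on matrix. MMP13 must be translated, secreted and activated, and must escape tissue inhibitors, before it cuts collagen, while aggrecan loss also depends on ADAMTS enzymes. The mRNA percentage therefore cannot be carried over to degradation.

The figure to report is 75% inhibition of the TNF-α-induced increase in MMP13 mRNA at 20 μM, calculated as (9 − 3)/(9 − 1). The same data give a 67% reduction in total MMP13 mRNA relative to TNF-α plus vehicle, so the definition should be stated, along with the fact that expression remains three times control. Together with the collagen II recovery, this supports partial protection against the catabolic shift and suggests less matrix breakdown, particularly if the westerns agree. Quantifying breakdown itself would require a measure such as collagen cleavage fragments or glycosaminoglycan release.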